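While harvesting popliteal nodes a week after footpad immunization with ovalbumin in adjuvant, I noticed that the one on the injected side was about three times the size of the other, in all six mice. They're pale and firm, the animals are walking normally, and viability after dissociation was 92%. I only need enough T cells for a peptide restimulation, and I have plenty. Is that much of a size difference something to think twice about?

No, that's just what a successful footpad immunization looks like. The popliteal node drains the injection site, and a threefold enlargement at one week is ordinary with adjuvant, as lymphocytes are recruited, retained and start dividing. Pale, firm nodes, normal walking and 92% viability all fit a healthy response.

Go ahead with the restimulation, using the draining nodes on their own, since the opposite ones would mostly dilute your responders. A good starting point is 2 to 5 × 10^5 cells per well in a round-bottom 96-well plate, with OVA 323-339 at 1 to 10 µg/ml for CD4 cells, or SIINFEKL at about 1 µg/ml for CD8 cells in C57BL/6 mice. Allow about 72 hours for proliferation or secreted cytokines. For intracellular staining, use 1 to 2 million cells for five to six hours, with brefeldin A added after the first hour.

Include unstimulated wells for each mouse, because freshly inflamed nodes can give some background, and an anti-CD3 positive control. B cells often expand disproportionately in these nodes, so check the T cell percentage if you're comparing responses between animals. Any spare cells can be frozen in 90% serum with 10% DMSO.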